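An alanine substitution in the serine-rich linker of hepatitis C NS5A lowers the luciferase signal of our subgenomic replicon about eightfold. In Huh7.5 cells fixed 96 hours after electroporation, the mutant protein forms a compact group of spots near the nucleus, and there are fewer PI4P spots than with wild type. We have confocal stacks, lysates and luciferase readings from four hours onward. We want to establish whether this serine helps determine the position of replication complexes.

Consider how these images arise. Replicon RNA makes proteins, those proteins remodel membranes, and the membranes support further RNA copying. Any mutation that slows this cycle can change the picture. The difference from wild type therefore combines the general consequences of low replication with any specific effect of the serine.

Expressing NS3-5B from a plasmid seems to remove the first contribution, but it also changes the conditions that produce the second. Some NS5A mutants cluster from plasmids yet look normal in replicons. The cleaner comparison keeps replication running at an equally low level, which leads to these steps.

1. Choose preferably two similarly impaired mutants in the same replicon. Use a separate functional region, such as domain II, because linker neighbors may share a mechanism.

2. Verify the match at imaging time. Four-hour luciferase reflects input RNA, so relative replication is (mutant at 96 hours / mutant at 4 hours) / (wild type at 96 hours / wild type at 4 hours). Confirm similarly reduced viral protein by blotting.

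3. Image the mutant and matched controls together with wild type, a phosphomimetic and a polymerase-dead background control. Stain NS5A with PI4P or NS3.

4. In random positive cells, measure each punctum's shortest distance to the nuclear outline and count puncta separately. Summarize per cell and compare independent experiments.

5. Judge each readout separately. If the matched controls resemble wild type and your mutant differs, low replication alone is insufficient. If they share the change, specificity is unproven. PI4P counts can fall in such controls, so redistribution is stronger evidence.

6. Cells carrying impaired replicons can grow faster, so check confluence. Electroporate SNAP-tagged wild type and CLIP-tagged mutant separately and seed them together, after confirming that the tags leave replication unchanged.

Plasmid expression remains a complement, with either outcome checked in replicating cells. None of this proves that clustering causes the replication defect. Results are mixed between laboratories, so test whether both controls behave alike in your cells.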